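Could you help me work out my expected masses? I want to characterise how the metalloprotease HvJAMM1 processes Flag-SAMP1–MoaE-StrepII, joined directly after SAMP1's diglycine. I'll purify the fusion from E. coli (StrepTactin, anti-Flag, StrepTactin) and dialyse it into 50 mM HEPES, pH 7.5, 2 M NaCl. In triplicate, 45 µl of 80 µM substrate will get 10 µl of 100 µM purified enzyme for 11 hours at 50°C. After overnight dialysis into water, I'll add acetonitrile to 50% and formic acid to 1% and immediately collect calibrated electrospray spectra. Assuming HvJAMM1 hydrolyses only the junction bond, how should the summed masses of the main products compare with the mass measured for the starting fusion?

Hydrolysing one peptide bond adds one water, giving SAMP1 a free C-terminal glycine carboxyl and MoaE a free amino group. Anything already present in the fusion, such as initiator methionine processing, carries into the products and cancels when you compare with the measured starting mass.

Intact-protein electrospray works best on soluble, nearly salt-free proteins, whereas yours are acidic, halophilic and coming from about 1.6 M NaCl. They may retain sodium, adding about 22 Da per adduct, which is close enough to 18 Da to confuse a poorly resolved spectrum. However, thorough dialysis and 1% formic acid should displace most of it, and calibrated spectra should resolve the remainder as a ladder above the fully protonated species. Unfolding in water doesn't change covalent mass, and any precipitation would mainly cost signal. Use a membrane of about 3.5 kDa cutoff to retain the small SAMP1 product.

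I also considered whether the fusion could split without HvJAMM1 during the warm incubation or afterwards. To mislead you, that would have to be extensive and at the same junction. Peptide bonds are very stable for 11 hours at pH 7.5 and 50°C, and three affinity steps followed by high salt and heat should leave little E. coli protease activity. The acid exposure is brief, and gentle electrospray rarely breaks the backbone extensively. A substrate-only incubation would confirm this, but I expect little background beside 18 µM enzyme acting on 65 µM substrate.

The neutral, deconvoluted masses of Flag-SAMP1, ending in Gly-Gly, and MoaE-StrepII should therefore sum to the measured fusion mass plus 18.02 Da using average masses (18.01 Da monoisotopic), within roughly a few daltons of measurement error. Use the adduct-free peaks, and leave HvJAMM1 and any uncleaved fusion out of the sum.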